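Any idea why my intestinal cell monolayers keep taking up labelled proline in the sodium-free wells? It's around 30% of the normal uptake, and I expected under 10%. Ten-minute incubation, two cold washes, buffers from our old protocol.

My best bet is real proton-coupled uptake through PAT1, especially if these are Caco-2 cells in buffer near pH 6. In order of likelihood, I'd consider:

1. PAT1 is transporting proline without sodium. Uptake should fall at pH 7.4 or with 10 mM 5-hydroxytryptophan.
2. The old recipe contains hidden sodium. Look for NaOH titration, sodium HEPES, phosphate or bicarbonate. Remake it with choline chloride or NMDG chloride, adjust with KOH or Tris, and rinse three times before adding label.
3. Extracellular label is surviving the washes. Use four quick, ice-cold washes containing 10 mM unlabelled proline, and cut out any filters before counting.
4. Ten minutes is beyond the linear range, so uptake in sodium levels off while background grows. Try 1, 2, 5 and 10 minutes.

Read the recipe first, then run one plate in triplicate comparing old and fresh sodium-free buffer at pH 6.0 and 7.4, alongside your sodium controls. Include 30 mM unlabelled proline wells and a blank where you add label and immediately wash it off. High blanks mean carryover, a drop in fresh buffer suggests sodium, and acid-stimulated, competable uptake points to PAT1.

If a competable component remains, 30% may simply be right for your cells. Subtract it and report the difference as sodium-dependent uptake.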